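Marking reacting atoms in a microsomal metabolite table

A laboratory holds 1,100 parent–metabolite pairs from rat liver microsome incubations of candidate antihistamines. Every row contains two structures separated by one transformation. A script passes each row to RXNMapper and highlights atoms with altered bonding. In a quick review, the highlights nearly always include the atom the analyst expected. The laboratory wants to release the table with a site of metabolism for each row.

Releasing these highlights would probably report untouched atoms as metabolic sites, because a review that accepts any overlap passes labels containing extra atoms.

The likely cause is the absence of co-reactants. With no oxygen donor listed, RXNMapper may assign an amide oxygen to a new hydroxyl, making the amide appear to react. Expect roughly three times as many partly correct labels as with maximum common substructure (MCS) alignment. LocalMapper is about as accurate as MCS, so do not reject all learned mappers.

To correct the table, take these steps.

1. Standardise charges and tautomers, and realign the pairs by MCS.
2. Annotate a random sample manually. About 140 rows estimate an accuracy near 90% to within five points.
3. Report exact, partial and neighbour-only fractions for each mapper.
4. Search partial matches for parent atoms mapped into added groups. This tests both a ranking and an explanation that have limited support.
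5. Apply chemical conventions, such as labelling the carbonyl carbon in ester hydrolysis, and include symmetry-equivalent atoms.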